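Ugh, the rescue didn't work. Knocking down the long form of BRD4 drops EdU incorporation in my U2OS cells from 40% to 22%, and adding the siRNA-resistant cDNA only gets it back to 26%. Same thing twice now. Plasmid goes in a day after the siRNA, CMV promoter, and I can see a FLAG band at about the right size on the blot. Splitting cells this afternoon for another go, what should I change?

My best bet is that too few cells express the construct. You recovered 4 of the 18 points lost, which is what a full rescue in about a fifth of the cells would give, and a blot can't show that. Seed coverslips today so you can stain FLAG alongside EdU and score cell by cell.

Run control and BRD4 siRNA, each with empty vector or rescue plasmid. Try your usual DNA amount, a third and a tenth, topped up with empty vector, and aim for 70 to 80% confluence at plasmid transfection. Keep your timing, pulse with 10 µM EdU for 30 to 60 minutes, and do the click reaction before the antibody. Count about 200 FLAG-positive cells per condition, split into dim, medium and bright. If they sit near 40% while their negative neighbours stay near 22%, your rescue works.

The next suspect is too much BRD4, since CMV can drive levels that themselves hinder proliferation. In that case dim cells will rescue, while bright ones lose EdU even with control siRNA. Use less DNA or a weaker promoter such as PGK.

The protein may also arrive too late, once cells have already arrested in G1. If you have spare wells, add an arm with plasmid a day before the siRNA. Save lysate for a BRD4 antibody blot too, to confirm that the FLAG band runs with the endogenous long form at around 200 kDa and holds up under knockdown.

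If FLAG-positive cells stay low at every dose and timing, suspect an off-target effect. Test a second siRNA against the long form at 5 to 10 nM, and sequence the whole plasmid. Check short BRD4 by qPCR with each siRNA too, since targeting one isoform can raise or lower another, which your cDNA may not correct. If the second siRNA also lowers EdU and the construct is sound, make a doxycycline-inducible stable pool and induce to endogenous levels before knockdown. PiggyBac handles an insert this large well.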